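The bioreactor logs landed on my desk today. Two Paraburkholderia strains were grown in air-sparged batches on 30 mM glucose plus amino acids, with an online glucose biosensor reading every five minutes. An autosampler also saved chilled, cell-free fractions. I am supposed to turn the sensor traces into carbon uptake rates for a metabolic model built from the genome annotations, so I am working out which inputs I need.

A falling glucose signal records conversion outside the cells as well as uptake. Any gluconate formed keeps all six carbons in the vessel, however often the sensor reads. Our model may lack glucose dehydrogenase, but related Burkholderia without that annotation can temporarily leave a third to nearly all of their glucose as gluconate, differing even between colony variants. The evidence is too narrow to give me a correction factor.

So I need the fractions. I will run proton NMR with an internal standard on the starting medium and samples through stationary phase, choosing more where the trace nears zero. With S as glucose plus gluconate plus any 2-ketogluconate in mM, carbon consumed is 6 × [S(0) − S(t)] mmol/L. Its slope gives the volumetric rate.

I will overlay each compound and S on growth, accept a decline only beyond replicate variation, and check biomass against carbon removed, amino acids included. The sensor can stand in for uptake only if the oxidized products remain negligible all along.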